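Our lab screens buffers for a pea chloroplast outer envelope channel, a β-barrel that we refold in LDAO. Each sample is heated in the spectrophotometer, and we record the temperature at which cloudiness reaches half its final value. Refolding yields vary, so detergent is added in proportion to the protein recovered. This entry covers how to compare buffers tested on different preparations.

Cloudiness appears when heated proteins unfold and stick together. More protein favors this, while more detergent can hinder it, even with micelles already plentiful. Detergent can win, so a concentrated preparation may flatter its buffer despite proportional dosing.

1. Record both molarities, because their ratio hides differences. LDAO at 1% is about 43 mM.
2. In one buffer, vary protein fivefold at constant detergent. Separately, vary both eightfold at constant ratio. You need both series because they can trend oppositely.
3. Check circular dichroism and oligomer content, since starting states may differ.
4. Follow absorbance at 340 nm against detergent-matched blanks at several rates from 0.5 to 5°C/min, since faster heating raises midpoints.
5. Fit sigmoids and choose a dilute, well-folded condition with complete transitions and linear trends. Try 5 µM protein, 1% LDAO and 1°C/min.
6. Keep all three settings identical across buffers, so that differences reflect the buffer.

The evidence for these trends is narrow, so let step 2 establish this channel's behavior.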